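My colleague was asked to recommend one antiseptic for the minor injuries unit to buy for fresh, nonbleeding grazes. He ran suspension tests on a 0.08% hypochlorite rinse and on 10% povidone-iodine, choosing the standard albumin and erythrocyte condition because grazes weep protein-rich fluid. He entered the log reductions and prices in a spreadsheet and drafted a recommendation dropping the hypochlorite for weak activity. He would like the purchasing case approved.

The purchasing case should wait, because the chosen load may have decided the ranking. Erythrocytes can quench dilute chlorine far more than acute exudate of similar protein content does, hiding perhaps a couple of log10 of killing. Full-strength povidone-iodine is much less sensitive to load. Using the clean condition instead would flatter the hypochlorite, since low albumin lacks the peptides thought to consume chlorine in exudate.

Repeat both products with the organisms suspended in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, sterile and at pH 7.2. Let one part suspension stand with one part 3 g/L bovine serum albumin for two minutes before adding eight parts antiseptic. This yields 2 g/L peptone and 0.3 g/L albumin. Count survivors after neutralization at 1, 5 and 15 minutes, keeping both standard loads for comparison.

Rebuild the spreadsheet from the peptone results at a contact time the nurses can achieve. The mixture is only a provisionally validated model of diluted acute exudate, so check a close decision against real wound fluid.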